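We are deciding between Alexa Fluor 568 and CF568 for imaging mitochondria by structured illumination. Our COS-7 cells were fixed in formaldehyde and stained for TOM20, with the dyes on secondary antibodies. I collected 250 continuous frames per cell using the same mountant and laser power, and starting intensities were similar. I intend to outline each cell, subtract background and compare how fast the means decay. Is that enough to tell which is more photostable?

Yes, that is enough. Whole-cell curves become misleading in living cells, where illumination can damage mitochondria and release dye that continues to fluoresce in the endoplasmic reticulum. Your cells are fixed, and the fluorophores are attached to bound antibodies. The label stays put, so a decline across the cell reflects fading of the stain you care about. You do not need frame-by-frame mitochondrial masks or a swelling score.

Draw one outline per cell and a nearby empty region, and check that stage drift does not carry the cell outside its outline. If your reconstruction software rescales intensities, work from the averaged raw images for each time point.

With C as the cell mean and B as the background mean, plot [C(n) − B(n)]/[C(1) − B(1)] against frame n. Report the number of frames to 20% loss and the fraction remaining at frame 250, showing the spread among cells and coverslips. The conjugate that declines more slowly is the more photostable under your illumination and in this mountant.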